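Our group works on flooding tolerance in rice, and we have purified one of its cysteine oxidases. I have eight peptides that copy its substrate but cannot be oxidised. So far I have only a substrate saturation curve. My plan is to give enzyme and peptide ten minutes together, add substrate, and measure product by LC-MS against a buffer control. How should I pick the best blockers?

Put each candidate in the substrate solution, so the enzyme meets both at once. Arabidopsis PCO4 can run several times faster than its control after waiting with an unreactive mimic, which disguises inhibitors, and buffer controls cannot cancel that effect. Whether rice enzymes do this is uncertain, so first run a few candidates in both orders, each with its own control. Calculate R = candidate initial rate / control initial rate. Pick blockers whose R with simultaneous addition is below one beyond control scatter. If the orders agree, your original schedule is fine.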